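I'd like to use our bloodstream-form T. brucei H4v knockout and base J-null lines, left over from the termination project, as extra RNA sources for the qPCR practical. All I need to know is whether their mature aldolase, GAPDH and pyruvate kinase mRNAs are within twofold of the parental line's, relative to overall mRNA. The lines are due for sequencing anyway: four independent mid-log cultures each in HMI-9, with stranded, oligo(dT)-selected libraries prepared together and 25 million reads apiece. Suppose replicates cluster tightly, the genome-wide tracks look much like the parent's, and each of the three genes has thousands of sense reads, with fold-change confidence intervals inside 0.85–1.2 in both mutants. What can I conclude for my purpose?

You need a twofold answer for three abundant messages, relative to overall mRNA, and oligo(dT)-selected sequencing measures almost exactly that. With four independent cultures and thousands of reads per gene, sampling noise is small, so only a systematic bias between mutants and parent could mislead you.

The obvious candidate is the termination defect. Losing H4v or base J can allow readthrough and produce extra RNA, some of it antisense. But stranded libraries keep antisense out of your counts, and poly(A) selection favours processed messages over polycistronic precursors. Some partly processed RNA could come through, although to conceal a twofold loss it would have to supply about half of a gene's reads. That would be hard to reconcile with tracks resembling the parent's, since the intergenic regions should fill in.

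The mutants might also express normally silent VSGs or other subtelomeric genes, changing the pool you normalise against. That change would have to be enormous to carry an interval of 0.85–1.2 beyond twofold, and nothing you describe suggests it. A uniform change in mRNA per cell would be invisible, but your question is about relative abundance, so it doesn't matter here.

Glycolytic transcripts can respond to culture density, but all your cultures are mid-log in the same medium, and preparing the libraries together removes the obvious batch effect. Tandem gene copies can make read assignment ambiguous, though that should affect a parent and its derivatives alike and cancel in the ratio.

Given those results, you can conclude that mature aldolase, GAPDH and pyruvate kinase mRNAs are within twofold of parental levels in both mutants, relative to overall mRNA, and probably much closer than that. I would be very confident in that reading and would use both lines for the practical without a further validation experiment. Just harvest the class material at mid-log in HMI-9, as for the sequencing, because that is the condition your conclusion covers.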